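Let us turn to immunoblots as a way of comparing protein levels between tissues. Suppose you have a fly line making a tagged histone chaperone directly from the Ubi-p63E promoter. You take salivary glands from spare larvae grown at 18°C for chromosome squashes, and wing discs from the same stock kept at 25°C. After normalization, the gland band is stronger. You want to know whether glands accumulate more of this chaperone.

You cannot tell yet, because tissue and temperature changed together. We call this promoter constitutive, but its protein products can be more plentiful at 18°C. Notice that this runs against your experience with GAL4/UAS. The evidence is narrow, covering MSL1 and MSL2 expressed together at 86Fb, so your chaperone needs its own test. Grow the stock at both temperatures and blot each tissue beside twofold dilutions. Within each tissue, divide the normalized 18°C signal by the normalized 25°C signal, repeating with fresh cultures. Then compare glands with discs only from larvae reared alike.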